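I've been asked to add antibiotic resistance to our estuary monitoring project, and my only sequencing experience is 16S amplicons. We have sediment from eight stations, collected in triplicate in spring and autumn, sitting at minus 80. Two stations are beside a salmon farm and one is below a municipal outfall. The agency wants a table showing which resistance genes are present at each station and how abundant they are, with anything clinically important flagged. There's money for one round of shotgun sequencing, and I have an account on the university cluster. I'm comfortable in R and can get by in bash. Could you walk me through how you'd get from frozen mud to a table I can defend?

I'd sequence all 48 samples separately and map the reads to a curated resistance database. Extract about 0.25 g each with DNeasy PowerSoil Pro, randomizing stations across batches and including blanks and a mock community. Test a few first, since humic substances can spoil library preparation. Request 2×150 reads at about 40 million pairs per sample, and keep spare DNA.

On the cluster, trim with fastp and run KMA against ResFinder, which covers acquired resistance genes. Start with 90% identity and 60% gene coverage, listing weaker hits as tentative. Pool near-identical alleles, count 16S reads with SortMeRNA, and calculate copies per 16S copy, correcting both counts for gene length. Record all versions and thresholds.

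In R, tabulate each gene's drug class, mean abundance, range and detections out of three, by station and season. Agree on the clinical flags beforehand: I'd include KPC, NDM, VIM, IMP, OXA-48-like, CTX-M, mcr, tet(X) and vanA/vanB. Inspect those alignments individually and confirm by qPCR, which is also your fallback if sequencing detects little. Compare farm and outfall stations with the other five, bearing salinity and grain size in mind.

Tell the agency that an undetected gene may still be present at low levels, and that finding one doesn't establish that a live pathogen carries it.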